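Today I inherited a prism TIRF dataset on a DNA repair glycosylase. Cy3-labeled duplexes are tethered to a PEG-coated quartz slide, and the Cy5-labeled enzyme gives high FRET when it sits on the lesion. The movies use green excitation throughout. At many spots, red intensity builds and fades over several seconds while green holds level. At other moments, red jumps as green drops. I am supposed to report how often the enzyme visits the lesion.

Most people would start by thresholding A/(A + D), the acceptor's share of the total signal. But those slow red rises leave the donor unchanged, so they cannot be energy transfer from it. They probably come from enzyme stuck to the slide nearby and weakly excited by the green laser, just as happens on waveguide surfaces. The ratio would count them as visits.

I need the donor drop built into my calls. First I will correct background and bleed-through, then cut frames where the donor blinks or bleaches to background. For each spot, the median of the upper donor plateau will be my unbound level, D0. I will calculate A × (D − D0)² for all remaining frames, which keeps red-only excursions near zero. Because spots differ in brightness, each gets its own threshold in the gap between baseline and plainly anticorrelated events. Arrivals divided by unbound time will give the visit rate.

This score has only been illustrated in waveguides and can miss low-FRET visits. I will inspect the overlays and request a nonbinding duplex control with the same concentration of labeled enzyme.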